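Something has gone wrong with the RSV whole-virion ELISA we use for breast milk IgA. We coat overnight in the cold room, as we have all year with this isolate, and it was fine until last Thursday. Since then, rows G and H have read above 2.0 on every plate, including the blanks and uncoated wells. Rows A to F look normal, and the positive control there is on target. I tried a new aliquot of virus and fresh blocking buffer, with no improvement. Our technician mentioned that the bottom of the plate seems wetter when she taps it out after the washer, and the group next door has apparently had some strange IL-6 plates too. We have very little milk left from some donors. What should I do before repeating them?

Check the plate washer before using any more milk. My best bet is that the aspiration pins serving rows G and H are partly blocked, leaving conjugate behind. That would explain the wet wells, the signal without antigen and, if they share the washer, your neighbours' plates. Your virus and coating look fine.

1. Confirm it with a spare plate. Dispense 300 µL per well, check the levels, then aspirate and look for liquid left in G and H. Food dye makes this easier to see. Ask next door whether the same rows are affected and whether anything changed last Thursday.
2. Clean the manifold according to the manual. Flush with warm deionised water and clear both aspiration and dispensing pins with the supplied wire. If the pins are clear, check that the head is level and properly seated, then check aspiration height, seals, tubing and vacuum. Prime with fresh buffer.
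3. Run two blocked plates without milk through conjugate and substrate, washing one by machine and the other by hand. If only the machine plate has high rows, the washer still needs attention. If both do, check the multichannel used for reagents, since two contaminated channels could give the same pattern.
4. Before returning to donor samples, run a plate with blanks in every row and your positive control in both the upper rows and G and H. Go ahead when all are within their usual ranges.

If the washer needs servicing, hand washing is fine. Use five washes of 300 µL PBS with 0.05% Tween 20, with 30-second soaks, and confirm that your control stays on target.

You probably don't need to repeat everything. Results from A to F can stand where the blanks, standards and controls passed without relying on G or H. Discard the G and H readings, as background subtraction won't rescue them. For scarce donors, check whether a valid replicate already exists higher up the plate, and keep their milk frozen until the test plate passes.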